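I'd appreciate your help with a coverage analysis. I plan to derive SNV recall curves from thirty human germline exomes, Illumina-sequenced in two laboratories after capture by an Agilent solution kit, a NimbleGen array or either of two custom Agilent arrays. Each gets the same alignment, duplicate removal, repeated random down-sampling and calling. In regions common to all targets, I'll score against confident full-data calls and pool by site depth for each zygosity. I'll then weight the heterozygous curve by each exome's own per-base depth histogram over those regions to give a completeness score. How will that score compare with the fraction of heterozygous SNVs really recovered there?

The score should be close to the fraction really recovered. You are multiplying the chance of calling a heterozygote at each depth by the share of bases at that depth, which gives expected recall. Poorly covered and uncovered bases are counted properly, provided the histogram includes zero depth and uses the same duplicate and quality filters as the curve.

That would fail if a given depth meant very different things across capture methods, or if heterozygous sites had very different coverage from other bases. However, detection depends mainly on sampling enough good reads carrying the alternative allele, which makes up nearly half of the molecules at a germline heterozygous site. All four methods use long hybridisation probes that tolerate a single mismatch, so reference bias is modest, and its average effect on calling is already in your curve. Platforms and laboratories differ chiefly in where the depth falls, which each exome's own histogram captures.

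Using full-data calls as truth does omit variants that the pipeline misses at any depth, such as those in poorly mappable sequence. This pushes the score upwards, but such sites should be a small part of the targets shared by all four designs.

So the straightforward reading holds. Expect the score to track real heterozygous recovery closely in the common regions, with slight optimism, and to rank the exomes better than mean depth does, because it penalises uneven coverage.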